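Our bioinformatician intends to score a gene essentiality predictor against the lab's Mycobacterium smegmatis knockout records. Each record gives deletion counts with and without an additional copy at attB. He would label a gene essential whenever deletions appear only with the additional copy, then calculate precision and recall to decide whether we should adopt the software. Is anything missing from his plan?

Those labels could penalise correct predictions. His rule would mark pdtaS essential, yet that deletion survives removal of its extra copy.

For each such gene, have the bench team try exchanging the deleted strain's integrated copy for a differently marked empty vector, using equal DNA of a gene-carrying version as the control. They should select only the incoming marker and verify that nulls lack the gene. Comparable swap yields earn the label "dispensable", while swaps with the control alone support "essential". He should leave unresolved genes out and calculate precision and recall from the rest.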